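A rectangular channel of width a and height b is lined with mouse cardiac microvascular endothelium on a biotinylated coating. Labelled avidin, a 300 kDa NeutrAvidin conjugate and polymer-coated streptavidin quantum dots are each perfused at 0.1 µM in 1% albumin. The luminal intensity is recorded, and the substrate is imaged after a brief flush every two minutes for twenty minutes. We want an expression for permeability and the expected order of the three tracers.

The usual argument treats the wall as one sieve and puts the dots last, but it assumes a single route for all tracers.

At concentration C, the amount N captured on area A grows as dN/dt = PAC. Given linear fluorescence and excess binding capacity, both checked without cells, the captured signal is I = kN. The same segment's lumen gives I₀ = kCV. Eliminating k and C yields

P = (dI/dt)(V/A)/I₀, where V/A = ab/[2(a+b)].

This counts arrivals by every path, so P = fp₁ + (1 − f)p₂, where f is the junctional area fraction and p₁ and p₂ are the local permeabilities of junctions and cell bodies. For proteins, the first term dominates and falls with size. Because f is tiny, even modest passage through cells can outweigh it. The dots appear to pass this way, so expect dots first, at perhaps four times avidin, and the conjugate last.

Support for this route is limited. Look for diffuse deposits over cell bodies, and treat dot P as apparent until cell removal confirms substrate capture.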